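Dear student,

When fly pupae carrying a glial blocking transgene fail to dismantle their nerve-muscle junctions, it is easy to credit the whole failure to blocked glia. But repo-GAL4, the stock used to switch the transgene on, can stall dismantling by itself, for reasons unknown.

Similarly, hamster cells supposedly blank for the receptor EGFR can take up a little of a particle targeted to the human version, probably through their own counterpart. Specific delivery then gets counted as background. In each case, something adopted as a mere tool contributes to the result.

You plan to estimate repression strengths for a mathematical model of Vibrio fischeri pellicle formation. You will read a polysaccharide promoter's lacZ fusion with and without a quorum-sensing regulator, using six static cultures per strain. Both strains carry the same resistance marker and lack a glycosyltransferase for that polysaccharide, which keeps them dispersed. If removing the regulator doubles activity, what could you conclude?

You too have a tool built into your organism, and such tools can alter the response under study. Yours is the glycosyltransferase deletion. With one quorum-sensing regulator, just such a doubling shrinks to almost nothing in matrix-producing cells, though why is unsettled. You could claim repression only in the deletion background, and your model might otherwise acquire a brake that real pellicles scarcely use.

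The fly and hamster problems call for better baselines. Your baseline already includes the deletion, but cannot reveal an interaction between two mutations. Assay wild type, both single mutants and the double mutant together under static conditions. Test the interaction by two-way ANOVA on log activity, and take your model's parameter from the pair with intact matrix genes.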